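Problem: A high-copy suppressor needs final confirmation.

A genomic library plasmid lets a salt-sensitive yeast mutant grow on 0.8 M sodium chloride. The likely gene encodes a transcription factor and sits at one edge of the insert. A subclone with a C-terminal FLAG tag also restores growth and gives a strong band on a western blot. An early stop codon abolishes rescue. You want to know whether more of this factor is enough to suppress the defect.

Action: Read across both insert–vector junctions. If the coding sequence enters the vector, translate to the first stop and list the residues removed and added. Vector-encoded residues can turn a protein into a suppressor, and FLAG can do likewise. Neither the blot nor the early stop distinguishes this from dosage.

Put the complete wild-type gene, untagged and with its native promoter and 3′ UTR, into the same vector. Plate it alongside the original clone, the FLAG subclone and empty vector. Credit increased dosage only if the untagged gene restores growth comparably.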